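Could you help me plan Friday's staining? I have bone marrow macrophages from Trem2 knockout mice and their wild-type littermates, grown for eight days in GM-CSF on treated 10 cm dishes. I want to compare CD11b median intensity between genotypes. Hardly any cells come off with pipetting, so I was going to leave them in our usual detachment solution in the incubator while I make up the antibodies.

Keep those dishes on the bench. Even Accutase lowers CD11b staining when used warm on these cells, and the genotypes may not lose it equally. Rinse with calcium- and magnesium-free PBS, then apply 4 mL of room-temperature Accutase for ten minutes and no longer. Transfer released cells to cold medium containing 10% serum. Many will remain, so scrape them gently into cold PBS and combine both fractions. The loss is partial and its size is not well established, so check your antibody on live cells against sister dishes scraped after 15 minutes in EDTA on ice.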